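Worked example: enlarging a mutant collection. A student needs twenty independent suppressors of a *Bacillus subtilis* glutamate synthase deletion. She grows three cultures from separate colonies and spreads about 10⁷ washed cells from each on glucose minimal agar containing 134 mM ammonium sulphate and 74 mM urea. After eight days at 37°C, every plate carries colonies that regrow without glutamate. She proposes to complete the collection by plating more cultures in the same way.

Her plan is sound. Scaling up is the wrong first move when plates stay empty at standard substrate levels, because an inefficient replacement pathway may need several times more substrate to support a colony. Her agar, however, already supplies 268 mM ammonium plus urea, and suppressors grow on it. She should keep the recipe, start at least seventeen more cultures from separate colonies, and plate each as before. Keeping one purified suppressor per culture ensures that the isolates arose independently.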